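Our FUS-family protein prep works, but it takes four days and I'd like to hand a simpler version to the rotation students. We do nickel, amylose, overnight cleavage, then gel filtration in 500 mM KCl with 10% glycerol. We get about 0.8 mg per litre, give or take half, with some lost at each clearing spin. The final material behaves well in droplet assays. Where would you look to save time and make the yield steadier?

I'd move the cleavage out of the prep. Purify and freeze the intact fusion, then have the students add protease to start each droplet assay. Your losses at the spins are probably condensed protein, especially after cleavage, so this should both steady the yield and cut purification to about two days.

1. Grow a large batch ahead of time and freeze one-litre pellets, so everyone starts with the same material.
2. On day one, lyse in buffer with 1 M KCl to limit condensation and RNA binding, clear, and run the nickel column.
3. Load the eluate straight onto amylose, wash into your 500 mM KCl buffer and elute with 10 mM maltose. If the nickel eluate is already clean, try skipping this column.
4. On day two, run gel filtration in your usual buffer. Keep this step, since it removes aggregates that can seed droplet ageing.
5. Concentrate to roughly 50 to 100 µM, mixing between short spins, and snap-freeze single-use aliquots. An A260/A280 near 0.6 indicates little nucleic acid.

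Before handing it over, compare the new material with your current prep for saturation concentration and droplet fusion, at matched final salt and glycerol. For TEV, start at about one protease per 20 substrate molecules and check by gel that cleavage finishes within 30 to 60 minutes.

If your assays need tag-free protein or a sharp starting time, keep cleavage in the prep, but use more protease for two to three hours at room temperature, since cold favours FUS condensation. Keep the protein dilute and go straight to gel filtration. If it still clouds, try 1 M KCl or 1 M urea, checking that the protease still cuts.

On the first run, save each supernatant and pellet for a gel to see where the protein goes, and record yield per gram of cells to separate expression from handling. If a sample turns cloudy, have the students warm it to room temperature and add salt before spinning, because those droplets are often recoverable.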